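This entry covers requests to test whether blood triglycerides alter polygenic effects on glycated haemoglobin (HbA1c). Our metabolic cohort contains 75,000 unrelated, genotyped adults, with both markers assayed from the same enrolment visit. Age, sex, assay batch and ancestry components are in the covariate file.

1. Standardize both traits and split participants 80:20, so that weights are learned and tested separately.
2. In the larger set, scan HbA1c ~ variant + triglycerides + variant×triglycerides + covariates for additive and interaction weights. Scan triglycerides additively too.
3. In the smaller set, build the corresponding standardized scores, S_add, S_int and S_TG. Continue only if S_TG predicts triglycerides, because power depends on it.
4. Test the product in **HbA1c ~ S_add + triglycerides + S_int + S_int×S_TG + covariates**. Measured triglycerides enter only as a main effect. If HbA1c modifies their genetics, they contain a genotype-by-HbA1c term, so multiplying by them would put the outcome inside its own predictor. Neither robust errors nor replication removes that bias.
5. Exchange the traits and repeat both scans and the test, since either could be the modifier. Correct for all tests.
6. Read a lone significant direction as support only if the other had reasonable power. Two may indicate mutual modification, and no result here establishes causation.
7. Check calibration and power by simulating null and one-way interactions on our genotypes, because validation so far is mainly simulated.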